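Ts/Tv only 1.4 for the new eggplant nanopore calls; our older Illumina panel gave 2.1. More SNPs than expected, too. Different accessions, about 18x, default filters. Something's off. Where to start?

Start by plotting Ts/Tv against QUAL, separately for hets and homozygous calls. You most likely have false positives, since different accessions rarely shift the ratio that far. If true SNPs sit at 2.1 and errors at a random 0.5, roughly a quarter of your calls are wrong.

If the ratio climbs towards 2.1 with QUAL, sequencing errors are getting through. Check that the caller's model matches your chemistry and basecaller, ideally Clair3 on Dorado SUP reads. Then keep PASS calls with depth around 8 to 35, and set the QUAL cutoff where Ts/Tv levels off. Eggplant is largely selfing, so abundant hets with low allele fractions are especially suspect.

If confident hets cluster in high-depth regions, suspect mismapped repeats or paralogs. Require mapping quality of at least 20, but mask those regions even if they pass, because reads from sequence your reference lacks can land on related repeats at mapping quality 60. Repeat-aware Winnowmap2 can't place those reads correctly either and may do worse than minimap2, so compare both on one accession before switching.

The comparison may also be unequal, because nanopore reaches sequence that Illumina doesn't, and the older panel may have been targeted or filtered by allele frequency. Recalculate both ratios on biallelic SNPs in the same callable regions with comparable filters. Run bcftools stats per sample too, in case one poor library or wild relative accounts for the excess.

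If the gap survives all that, sequence one or two of these accessions with Illumina and tune your filters against those calls.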